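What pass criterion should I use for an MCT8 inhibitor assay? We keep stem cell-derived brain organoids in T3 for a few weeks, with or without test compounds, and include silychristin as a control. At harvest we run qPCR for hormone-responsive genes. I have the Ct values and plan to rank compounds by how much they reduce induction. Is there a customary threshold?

**Best answer:** That ranking could put working inhibitors at the bottom, including your control. With prolonged T3 exposure, silychristin can push responsive genes higher than the hormone does alone. So can the deiodinase inhibitor iopanoic acid, which means no expression threshold establishes blockade.

Score hormone removal instead. Run vehicle, T3 alone, T3 with each test compound, T3 with each of those two references, and T3 in wells without tissue. Sample at a fixed time 48–72 hours after the final full medium change. Depletion is one minus the ratio of T3 in organoid wells to T3 in tissue-free wells. A hit lowers depletion relative to T3 alone without shrinking or killing the organoids. Silychristin should roughly halve it, but derive your threshold from pilots in each line, and reject runs where the control fails.

Next, quantify 3,3′-T2 and 3′-T1 by LC-MS/MS. If T2 keeps its usual fraction of their sum, suspect transport inhibition. If it makes up nearly everything, suspect deiodinase inhibition.

These patterns rest on limited, high-dose evidence, so confirm them with your own references.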